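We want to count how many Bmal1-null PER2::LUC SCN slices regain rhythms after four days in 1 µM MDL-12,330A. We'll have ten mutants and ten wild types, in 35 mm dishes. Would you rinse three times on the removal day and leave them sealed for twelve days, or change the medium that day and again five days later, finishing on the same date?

Your first option treats restarting as purely a matter of thorough cleaning. But an oscillator that depends on cell coupling can stay silent after a washout that suffices for normal tissue. Whether leftover compound or a missing stimulus is responsible is unknown, so better rinsing might not help.

You could then undercount recovering mutants, while the wild types reassured you that all was well.

Choose the second schedule. On the limited evidence available, Bmal1-null slices usually resume only after a second washout following prolonged MDL-12,330A, though wild types resume immediately. Same-day rinses are untested as a replacement. Five days is a reasonable gap, although the best is not established. Each time, move all inserts into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Record the full final week, and count slices showing repeated peaks after each change.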